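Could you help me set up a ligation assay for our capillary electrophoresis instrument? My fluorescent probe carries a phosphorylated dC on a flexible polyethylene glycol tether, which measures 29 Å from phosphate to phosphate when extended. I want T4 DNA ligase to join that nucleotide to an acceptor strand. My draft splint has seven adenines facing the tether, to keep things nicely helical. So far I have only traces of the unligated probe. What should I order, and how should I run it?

Change the splint before ordering. Unpaired bases facing a tether must fit within its reach or loop out. Seven adenines tend to stack into a stiff segment that would probably hold the junction too far away, whereas thymidines can fold aside. With an overlong spacer, that choice can change the yield by tens of times.

1. Estimate the tether's typical span as 0.79 times its extended length. Yours comes to about 23 Å.

2. Calculate the span of n stacked bases, in ångströms, as d = √[(3.3m)² + (20 sin(17.3° × m))²], where m = n + 1. Two bases give 18.6 Å, three give 22.9 Å and four give 25.9 Å. Seven give nearly 30 Å.

3. Order a splint with three thymidines, plus versions with two and four. The rule comes from hexaethylene glycol, where two bases work best, and from one ligase and one short junction. Its mechanism is inferred, so these neighboring lengths are your check that it transfers.

4. Mix 3.3 µM phosphorylated probe, 4 µM ligase and 1.25 equivalents each of splint and acceptor at 20°C. Keep ATP at or below 33 µM, which rules out the usual 1 mM ligase buffer. Excess ATP strands the adenylated intermediate, probably because released enzyme recharges before sealing.

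5. Sample over six hours and again at 20 hours. Separate under denaturing conditions, and divide each of the substrate, adenylate and product peak areas by their sum. Confirm the peak assignments on a denaturing gel, where adenylate runs about one nucleotide above substrate.

6. If substrate persists, revisit the spacer. If adenylate builds up, lower the ATP, check pairing or incubate longer.

7. Include a splint mismatched at the tethered base, which should usually give roughly 100-fold less product. Recalibrate if you change that base, since dA and dT can react much more slowly than dC.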